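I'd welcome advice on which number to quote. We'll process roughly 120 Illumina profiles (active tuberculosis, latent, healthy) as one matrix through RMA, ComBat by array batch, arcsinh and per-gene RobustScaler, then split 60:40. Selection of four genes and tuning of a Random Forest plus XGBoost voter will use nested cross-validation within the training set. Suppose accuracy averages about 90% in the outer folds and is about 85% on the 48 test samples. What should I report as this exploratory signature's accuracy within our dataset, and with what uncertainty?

The two figures estimate slightly different things. The outer folds assess the selection and tuning procedure within about 72 training samples, while the 48 test samples assess the final four-gene model. A five-point gap amounts to two or three test samples, about one standard error, so it is not evidence of overfitting.

One possible concern is that preprocessing precedes the split, allowing test samples to influence normalisation, batch estimates and scaling. As described, however, these steps use no diagnostic labels, and gene selection and tuning stay within the training set. Any optimism is likely to be around a sample or less, small beside a sampling uncertainty of roughly ten points either way. It would matter more if diagnosis were supplied to ComBat as a covariate, particularly with unbalanced batches, but the plan specifies batch alone.

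Another is that median and interquartile range scaling might distort expression patterns. This only shifts and rescales each gene, preserving the order of samples. Random Forest and XGBoost trees split on thresholds within individual genes, so another linear scaler would give essentially the same predictions.

The figure to report is the held-out accuracy of about 85% (41 of 48), with a 95% Wilson confidence interval of roughly 73% to 93%. The 90% nested cross-validation result belongs alongside it as a secondary, training-set estimate. Include the three-class confusion matrix and state that preprocessing was performed jointly before splitting. So described, 85% is a reasonable estimate of this exploratory signature's accuracy within the dataset.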